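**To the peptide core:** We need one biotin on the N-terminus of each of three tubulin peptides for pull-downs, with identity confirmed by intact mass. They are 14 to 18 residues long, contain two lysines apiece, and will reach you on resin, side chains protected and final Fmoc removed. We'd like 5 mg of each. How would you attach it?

**Reply:** Whenever a mass stands as evidence of position, I ask what else could react, since an exposed group can capture a label and give a product of identical weight. On whole proteins, even N-terminus-selective 2-pyridinecarboxaldehydes can leave lasting adducts elsewhere, overstating the correct product. There we would screen several reagents on each protein.

That problem needs competing groups to be available during labeling. Yours, including the lysines, will still be capped, leaving the terminal amine as the only free one. No screen or site mapping is needed. We'll couple activated biotin on the resin, wash away the excess, then cleave, deprotect, purify by HPLC and confirm the masses as usual.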